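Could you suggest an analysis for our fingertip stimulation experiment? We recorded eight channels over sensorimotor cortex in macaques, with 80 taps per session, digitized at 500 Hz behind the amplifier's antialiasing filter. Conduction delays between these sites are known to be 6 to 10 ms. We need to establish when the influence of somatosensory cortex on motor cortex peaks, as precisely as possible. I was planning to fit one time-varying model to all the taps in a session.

Go ahead with the joint fit, using a General Linear Kalman Filter. That approach gets into trouble at rates around 1000 Hz and above, where numerous lags and ordinary adaptation constants let false connections obscure the driver. You recorded at 500 Hz, where five lags span your known delays. Fitting taps separately would only tend to postpone the peak you want to time.

Use order five and begin with both adaptation constants at 0.02. Transform the coefficients into the frequency-domain matrix A(f,t), and calculate squared partial directed coherence from channel j to channel k as |A_kj|² / Σ_m |A_km|². Average over your band of interest, then read off the maximum for the somatosensory-to-motor connections.

Finish with the ordinary checks, since goodness of fit cannot certify a network. The latency should be physiologically plausible, and expected targets should receive more influence than equally distant control electrodes. These constants are only starting values, so repeat with values up to 0.05 and with order six, and report how far the peak moves.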